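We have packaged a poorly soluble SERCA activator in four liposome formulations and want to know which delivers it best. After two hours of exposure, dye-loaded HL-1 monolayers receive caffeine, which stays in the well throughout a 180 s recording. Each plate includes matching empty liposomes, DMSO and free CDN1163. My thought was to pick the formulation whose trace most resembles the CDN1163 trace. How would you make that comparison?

Matching that trace could reward an off-target effect. High CDN1163 doses can make the caffeine response fade roughly ten times more slowly, or worse, perhaps through reduced Na⁺/Ca²⁺ exchange. Better store loading does not require that tail.

Instead, express each baseline-subtracted peak as a percentage of the mean for its same-plate vehicle, here the matching empty liposomes. Measure every well's time from peak to half that height. Choose the largest amplitude with vehicle-like decay. The slowing has not been widely characterized, so compare your CDN1163 and DMSO wells to gauge it.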